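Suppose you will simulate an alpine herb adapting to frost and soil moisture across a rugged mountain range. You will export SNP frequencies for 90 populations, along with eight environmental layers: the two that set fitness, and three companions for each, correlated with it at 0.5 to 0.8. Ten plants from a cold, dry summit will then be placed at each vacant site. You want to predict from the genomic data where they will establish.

**How should you score the sites?**

Use geometric genomic offset, estimating each layer's effects on its own. Keep every SNP with minor allele frequency above 1%, and choose the number of latent factors, K, from a genetic PCA. Fit eight latent factor mixed models, one per layer. Bind the coefficients into B, with L SNP rows and eight columns. For each summit-to-site difference d, scaled like the fitted layers, calculate dᵀBᵀBd/L. Lower values predict better establishment.

**Why not put all eight layers into one model?**

In complex simulated landscapes, fitting true drivers together with correlated proxies weakens the prediction, sometimes leaving it worse than Euclidean environmental distance. The loss enters during coefficient estimation. Noisy sharing of effects among layers is one possible explanation, but the mechanism is unsettled.

**Would the advice hold without the frost and moisture layers?**

The advantage isn't established when drivers are missing, or for field data. With only proxies, you would report rankings from both separate fits and jointly fitted environmental principal components, leaving disagreements unresolved. Here both drivers are included, so use separate fits.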